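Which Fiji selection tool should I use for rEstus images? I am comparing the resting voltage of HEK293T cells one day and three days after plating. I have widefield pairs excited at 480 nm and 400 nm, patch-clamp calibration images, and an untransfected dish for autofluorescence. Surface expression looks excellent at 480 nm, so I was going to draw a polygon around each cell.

Use a segmented line along the 480 nm rim, set to the rim's thickness. Polygons include internal sensor that can be dark at 480 nm but glow at 400 nm regardless of voltage, making cells read too depolarized by differing amounts. Your untransfected dish has no such signal to subtract.

Check the line at 400 nm and omit segments touching spots. Measure identical pixels in both images, subtract each background, and divide F480 by F400. Do the same for calibration. This advice has only qualitative backing, so see whether thickening the line inward reduces your ratio.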